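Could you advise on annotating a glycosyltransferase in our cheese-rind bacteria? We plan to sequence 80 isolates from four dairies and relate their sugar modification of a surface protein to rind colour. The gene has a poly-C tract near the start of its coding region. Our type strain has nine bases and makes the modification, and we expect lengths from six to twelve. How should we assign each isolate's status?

You would be inferring what a system does from a sign that its machinery could exist. That tends to flatter performance, because the sign can survive a failure further along. Algae stored in darkness can keep a healthy-looking fluorescence ratio while carrying out no measurable photosynthetic electron transport.

Your reassuring sign would be an unbroken reading frame. Six and twelve bases both preserve it, but remove or add an amino acid. If either matters, you would put unmodified isolates in the modified group and could blur a real association with colour.

A single additional glycine is enough to eliminate the detectable product of one phosphorylcholine transferase. The reason is unknown, and for your enzyme this is only grounds for checking. Predict ON for nine in an otherwise identical gene, and OFF for seven, eight, ten and eleven. Leave six and twelve as missing values for now. Test several independent isolates of each by mass spectrometry, with active and frameshifted controls, making sure that the surface protein is present. Promote a length to ON only if it consistently gives the sugar.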